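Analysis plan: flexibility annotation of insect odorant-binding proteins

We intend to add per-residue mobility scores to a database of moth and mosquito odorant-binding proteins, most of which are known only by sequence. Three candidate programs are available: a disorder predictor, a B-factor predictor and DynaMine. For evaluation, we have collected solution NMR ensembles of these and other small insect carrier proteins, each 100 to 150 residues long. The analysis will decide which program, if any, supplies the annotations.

A candidate will be adopted only if it outperforms a three-level score from PSIPRED, with helix set to 1, strand to 2 and coil to 3. Positive correlation alone is inadequate, since locating the loops between helices would produce it.

Reference values will be each residue's mean RMSD across all overlapping, separately superposed ten-residue windows. DynaMine output will become 1−S². Every method will receive one Spearman coefficient per protein, with midranks for ties. The primary endpoint is the candidate's coefficient minus that of the three-level score. Adoption requires a positive median difference and a significant Wilcoxon signed-rank test, corrected for three comparisons.

CABSflex, started from one experimental model per protein, will provide a practical upper reference. We anticipate roughly 0.7, although this is not established for these families. We will tabulate how often each method reaches 0.6 and 0.7.

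Strongly negative cases will be examined for disulfides and bound ligands. If candidates succeed on different proteins, we will cross-validate a combination. Annotations will describe relative ensemble variability, without implying amplitudes or timescales.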